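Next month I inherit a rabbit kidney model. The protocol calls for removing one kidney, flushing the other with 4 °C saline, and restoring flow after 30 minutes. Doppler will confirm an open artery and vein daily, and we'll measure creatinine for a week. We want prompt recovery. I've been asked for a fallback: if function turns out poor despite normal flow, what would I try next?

A clot at the repair would be everyone's first guess, but normal daily flow would set that aside.

That leaves me looking at a cooling method that works by displacing the tissue's own fluid. With the supply of oxygen stopped, cells struggle to regulate their volume and acidity, and the wrong bath may undo whatever the cold achieves.

Our bath would be plain sodium chloride, in place of buffered blood. It could plausibly swell the tubular cells. If so, I'd overestimate how sensitive rabbits are to ischemia, and chase shorter clamp times or more ice while leaving the trouble in the syringe.

My grounds come from male rats. There, 30 minutes of warm, unflushed ischemia does only mild, passing damage, and a cold saline flush can worsen and prolong it. Saline is no better at 4 °C than at 15 °C, but preservation solution reduces the injury and is most effective at 4 °C. That evidence is thin, other groups' results are mixed, and I can't assume that rabbits follow it.

My fallback will be a direct test of histidine-tryptophan-ketoglutarate against saline, both at 4 °C, with the same operation and clamp time. I'll include shams, warm clamps, and unflushed vessel repairs, and examine creatinine, urea and necrosis on days 1, 3 and 5. If saline is responsible, changing the fluid alone should improve recovery, and I'll switch.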